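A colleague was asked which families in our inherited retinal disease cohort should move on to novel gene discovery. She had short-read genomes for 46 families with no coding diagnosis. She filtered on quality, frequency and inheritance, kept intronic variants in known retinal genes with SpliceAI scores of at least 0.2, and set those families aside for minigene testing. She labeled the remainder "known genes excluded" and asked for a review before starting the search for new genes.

The label is premature, because this filter can discard disease-causing branchpoint variants. They often score modestly in SpliceAI and sometimes score zero, so a lower threshold cannot retrieve them all. CADD and MMSplice also miss most of them at the usual cutoffs. Families with a cause in a known gene could therefore enter the discovery set.

Go back to the variants that passed quality, frequency and inheritance filtering, and make a second selection with no SpliceAI requirement. Run BPHunter, or intersect the variants with branchpoints mapped 3–100 nucleotides upstream of acceptors. Include predicted sites, since experimental maps alone may lose about half the relevant variants. If no map is available, a consensus search 15–40 nucleotides upstream is an unvalidated substitute.

Retain substitutions and deletions touching the branchpoint or the two bases before it in the direction of transcription, checking every deleted base. With BPHunter, require at least 3 out of 10.

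Put whole-motif deletions and changes at the branchpoint or its −2 position first. Favor an intron's sole branchpoint, then the two closest to the acceptor in introns with no more than three. Prefer full or relaxed consensus matches, several supporting sources and little population variation. Move pyrimidine swaps at −2 down slightly, and never penalize poor conservation.

Also flag every variant creating an acceptor dinucleotide between the branchpoint and the natural acceptor, however weak the new site looks. The overlap search will miss these.

Give both classes their own minigene slots according to segregation and phenotype fit, and do not reorder the combined list by SpliceAI. Confirm that published examples of each survive the pipeline, and design constructs to reveal exon skipping and long intron retention. Expect many negatives, and remember that missplicing alone does not prove pathogenicity.

Families still unexplained can then move on, labeled "no cause found". Insertions and distal or newly created branchpoints remain poorly covered, and the original SpliceAI search is still needed for pseudoexons.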